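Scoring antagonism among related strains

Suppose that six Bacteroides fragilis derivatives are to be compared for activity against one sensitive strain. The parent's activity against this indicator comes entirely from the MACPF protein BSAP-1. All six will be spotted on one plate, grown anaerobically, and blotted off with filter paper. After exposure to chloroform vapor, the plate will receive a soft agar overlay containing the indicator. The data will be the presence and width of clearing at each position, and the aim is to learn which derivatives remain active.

Reading several strains on one plate assumes that inhibition stays around the spot that produced it. That assumption can fail for strains making the peptides bacteroidetocin A or B. After blotting and overlaying, these often give streaks and patches, sometimes far from the producer, and each possible source must be retested alone beside a producer-free plate.

Here the active agent is a MACPF protein. The Bacteroides proteins of this family are not known to streak, and ordinary zone reading suits them. The shared genus and blotting procedure are no reason to give each derivative its own plate.

Mark the spots on the underside of the dish before removing the cells, and include the parent and a known inactive strain for comparison. Incubate until the indicator forms an even lawn. Measure the diameter of each zone, and assign it to the footprint at its center. Score derivatives with a zone as active, and those with uninterrupted lawn over their footprints as having no detectable activity against this indicator.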